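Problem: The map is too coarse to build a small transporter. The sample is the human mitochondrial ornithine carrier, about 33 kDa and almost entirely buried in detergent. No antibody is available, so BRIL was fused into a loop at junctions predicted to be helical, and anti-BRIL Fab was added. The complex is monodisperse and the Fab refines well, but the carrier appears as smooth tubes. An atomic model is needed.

Likely cause: Even predicted continuous helices can bend. Particles align on the Fab while the carrier moves, so more mass is unlikely to help.

Remedy: Borrow a rigid binding site from a relative. For SLC25 carriers, use the uncoupling protein 1 loop between helices 4 and 5, which has a published nanobody.

1. Check that your equivalent loop is similar in length, poorly conserved and tolerant of mutation.
2. Superpose the structures and replace the whole epitope segment, about 20 residues. Cross over where the backbones agree, keeping helical register and adding no linkers.
3. Copy nearby donor residues that support the loop or contact the nanobody.
4. Give the nanobody the NabFab-contacting framework residues of TC-Nb4, preserving its antigen contacts.
5. Confirm that chimera, nanobody, NabFab and the elbow-stiffening anti-Fab nanobody coelute.

Evidence comes from one target, so compare expression and activity with wild type, and look for side chains in the carrier itself. Check the overall conformation against your coarse map, and never interpret the graft as native. If the loop is functionally important, keep working with BRIL.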